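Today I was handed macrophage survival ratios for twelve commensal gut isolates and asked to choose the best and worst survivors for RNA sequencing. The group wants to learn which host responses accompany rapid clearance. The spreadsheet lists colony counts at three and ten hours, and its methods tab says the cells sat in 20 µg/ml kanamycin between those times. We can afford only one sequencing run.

Counts from macrophages kept in kanamycin can reflect drug killing as well as host killing, because the cells take up even low doses. My worst survivors might just be the most sensitive isolates, and we would be sequencing the wrong contrast.

I cannot correct that arithmetically, so I will request a rerun with a two-hour kill, three washes and antibiotic-free medium thereafter. We will plate supernatants at the outset, partway through and at harvest to confirm that they hold far fewer bacteria than the lysates. I will choose isolates from the new final-to-baseline ratios.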